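A shortened DNA replication origin gives a bigger PCR signal, and a hasty reader declares it stronger. But the assay samples one point on a peak of newly made DNA, and a deletion can drag that point toward the summit. Researchers must match the distance from the origin's key motifs before comparing strengths.

More broadly, an unchanged assay can examine different things in two groups, and report the swap as a biological effect.

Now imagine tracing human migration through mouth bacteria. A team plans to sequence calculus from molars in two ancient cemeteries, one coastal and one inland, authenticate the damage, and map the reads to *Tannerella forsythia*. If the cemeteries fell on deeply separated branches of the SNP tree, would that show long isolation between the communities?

Like the PCR primers, the reference stays constant while what it samples may vary. If it captures a different species at each cemetery, the gulf between species will exaggerate the separation between people.

Ancient calculus often contains just such a species, *Candidatus* Tannerella abscondita. It maps to *T. forsythia* while lacking the virulence factors prtH and forsylisin, so it can pass for an archaic strain. There is no distance to adjust here; what must match is identity. The team should assemble each sample de novo, cluster the genomes with others from across the genus at 95% average nucleotide identity, and only then select references. Migration should be discussed using trees built within each species.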